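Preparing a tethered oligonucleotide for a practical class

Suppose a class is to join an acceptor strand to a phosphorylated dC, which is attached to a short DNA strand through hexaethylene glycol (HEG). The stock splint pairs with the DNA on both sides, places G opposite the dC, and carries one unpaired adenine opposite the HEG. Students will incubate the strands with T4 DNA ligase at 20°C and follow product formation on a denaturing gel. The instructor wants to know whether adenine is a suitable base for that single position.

The identity of unpaired splint bases matters greatly when they form a long run. Opposite HEG-tethered dC, six adenines give roughly 10 to 40 times less product than six thymidines, probably because the adenines remain stacked and hold the junction beyond the tether's reach. For a splint designed from scratch, two thymidines are the default.

The stock splint has only one unpaired base, so it contains no such run. At this length, adenine ligates somewhat faster than thymidine, and exchanging one for the other would bring no benefit.

The reaction can therefore be assembled as planned. Combine 3.3 µM phosphorylated substrate with 1.25 equivalents each of splint and acceptor, and add 4 µM ligase. Keep ATP at or below 33 µM, since the usual 1 mM lowers yield and leaves adenylated intermediate. Include a splint mismatched at the dC as a control. At each time point, students should quantify substrate, product and the adenylate, which runs about one nucleotide above substrate. The instructor should keep the single adenine and use the stock splint.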